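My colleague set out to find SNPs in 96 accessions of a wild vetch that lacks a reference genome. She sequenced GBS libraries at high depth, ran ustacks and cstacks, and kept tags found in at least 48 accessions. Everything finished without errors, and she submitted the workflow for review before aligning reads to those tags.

A clean run does not establish completeness, because cstacks can quietly lose most shared tags, especially at high depth. She should pool the per-accession consensuses, uniquely labelled by accession, into a FASTQ with fixed high qualities and rerun ustacks with `-m 1 -M 2 -N 4`. Depth one is appropriate because every record is a locus. After reapplying her presence filter, she should use blastn to collapse tags at least 98% identical before alignment, since separately retained alleles conceal SNPs. Gains vary, so her existing catalog should serve as the comparison.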